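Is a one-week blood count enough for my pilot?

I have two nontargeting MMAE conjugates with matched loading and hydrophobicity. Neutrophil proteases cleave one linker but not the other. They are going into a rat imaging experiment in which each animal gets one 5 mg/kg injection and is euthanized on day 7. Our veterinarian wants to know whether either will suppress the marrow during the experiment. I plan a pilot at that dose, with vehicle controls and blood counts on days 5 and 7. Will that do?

Yes, that pilot fits your question.

A short screen can mislead when someone wants to know whether linker cleavage harms the marrow over a course of treatment. That kind of injury appears to develop cumulatively, so matched conjugates may look alike at one week and separate only later. Testing for it takes four weekly doses with readouts on days 22 to 29.

Your imaging animals get a single injection and are euthanized on day 7, which leaves no opportunity for injury to build across doses. Their risk is acute suppression, which seems to be driven largely by hydrophobicity and nonspecific uptake, and the ordinary screen covers that window.

Go ahead with the same material, route and dose that you will use for imaging. Compare neutrophils and reticulocytes with vehicle on both days, and keep the day 5 sample because a brief dip may be recovering by day 7. If either conjugate causes severe depletion, reduce the dose. Describe the outcome to your veterinarian as single-dose tolerability through day 7.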